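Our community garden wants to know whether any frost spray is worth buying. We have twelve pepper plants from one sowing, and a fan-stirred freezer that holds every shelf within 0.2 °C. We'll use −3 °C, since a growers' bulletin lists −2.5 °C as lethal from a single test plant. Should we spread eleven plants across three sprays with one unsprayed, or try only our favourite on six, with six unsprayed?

Shelf position would be most people's first concern, but your freezer is uniform enough to put that aside.

The real difference is that your first design assumes the background outcome, while the second estimates it. When something that contributes to a result is forced to zero, its share lands on whatever you did measure. For example, a brain region can seem to track an option's value more strongly than it does when the analysis gives the chooser's confidence no say.

For you, the silenced contributor is the peppers' unaided ability to get through a cold night. Every plant that manages it would be scored as a success for a spray, so all three products could look worth buying even if they were water.

Take the second design. The bulletin's one plant leaves room for untreated survival of up to 95%, and going slightly colder can still leave half alive. Two survivors among four sprayed plants, beside one dead control, gives a one-sided p of 0.6, which is no reason to spend money.

Assign the six and six at random, freeze them together, and compare them with a one-sided Fisher's exact test. This is the minimum, and catches only very large benefits: four sprayed survivors against none gives 0.03, but six against three gives 0.09. If several controls live and the result is unclear, raise about 26 per group to distinguish 90% survival from 50%.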